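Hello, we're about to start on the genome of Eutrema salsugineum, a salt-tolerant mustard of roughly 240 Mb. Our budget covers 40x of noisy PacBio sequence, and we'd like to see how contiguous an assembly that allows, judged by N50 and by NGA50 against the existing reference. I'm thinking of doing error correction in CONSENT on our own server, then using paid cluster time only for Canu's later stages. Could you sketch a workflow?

Give Canu the raw reads, and budget cluster time for its own correction stage. In your plant's relative Arabidopsis, handing that job to CONSENT leaves only about two thirds of the assembly and less than a tenth of the NGA50. I wouldn't stake a Eutrema genome on that saving.

Use your server for two miniasm assemblies instead. Build one from CONSENT reads. Build the other from raw reads, then map the reads back and polish with Racon. You need both because correcting beforehand can break up miniasm contigs too, depending on the corrector and the data. However well the CONSENT version turns out, don't take it as permission to move those reads into Canu.

Next, set each assembly's overall length, and its length in contigs exceeding 50 kb, against 240 Mb. A large deficit after CONSENT means returning to raw reads before any tuning. Among the assemblies of reasonable size, compare N50, NGA50 and base accuracy, since neither assembler always wins, and keep the most contiguous one that meets your accuracy needs.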